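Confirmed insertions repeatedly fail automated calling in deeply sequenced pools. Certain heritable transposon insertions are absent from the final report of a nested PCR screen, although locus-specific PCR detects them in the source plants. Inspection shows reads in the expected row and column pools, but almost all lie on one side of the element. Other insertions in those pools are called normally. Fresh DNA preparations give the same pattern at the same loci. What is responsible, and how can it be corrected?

The likeliest explanation is that your caller requires both junctions, and at these loci only one is recovered. This is common with intact insertions, because each end has its own repeat sequence and flank, and small differences in efficiency compound over nested PCR. Repeating the pattern with fresh DNA, while other insertions call normally, points to the locus, so more depth is unlikely to help.

The practical correction is to sum both ends, allowing for the target-site duplication, and treat the second junction as optional. Accept sites with an exact element junction, a clear best mapping location and support in both row and column pools. Set a low floor from background in unrelated pools, since real insertions can differ hundreds of times in yield. Row and column tissue should come from different leaves, on opposite sides of the plant, or a somatic sector could pass too. Tune this on your confirmed insertions, validate new calls by PCR in progeny, and rerun earlier screens, which probably missed others.

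Check the caller's rejection reason and search the unfiltered reads first. If you also need the weak junction, there are three things to consider.

- Most often the missing flank amplifies poorly, because of extreme GC content or, in digested libraries, a badly placed restriction site. Use another enzyme or shearing, and add 1 M betaine for GC-rich flanks.
- The flank may be repetitive or differ from the reference, so its reads are discarded or mapped elsewhere. Recover them from the raw data and anchor on the unique side.
- One element end may be truncated or mutated, removing a nested primer site. Move the primers inward.

To distinguish these, amplify the weak junction from a source plant, pairing a genomic primer with both your screening primer and a deeper one, and sequence the products. If only the deeper one works, the end is damaged. If neither does, try long-range PCR for a flanking deletion.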